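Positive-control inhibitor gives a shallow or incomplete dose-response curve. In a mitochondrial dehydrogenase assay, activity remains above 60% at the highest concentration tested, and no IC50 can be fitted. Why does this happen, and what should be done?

Most likely, much of your signal comes from other enzymes or reductants in the preparation. Run no-substrate and boiled-sample blanks. If the no-substrate rate matches the resistant activity, subtract it at each dose, and wash the mitochondria to lower it.

If the blanks are low, the inhibitor is probably outcompeted or slow to bind. Drop the substrate to around its Km and preincubate for 15 to 30 minutes without it, alongside a vehicle control. Also make fresh stock, check for precipitation, and use initial, linear rates.

A curve still falling at the top dose needs a 10 to 100 times higher range, solubility permitting. If a plateau persists, try an unrelated inhibitor or purified enzyme. For proline dehydrogenase, use tetrahydro-2-furoic acid (THFA) as the control, since S-5-oxo-2-tetrahydrofurancarboxylic acid can inhibit poorly, particularly in mouse kidney mitochondria. Meanwhile, report the IC50 as above the highest concentration tested.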